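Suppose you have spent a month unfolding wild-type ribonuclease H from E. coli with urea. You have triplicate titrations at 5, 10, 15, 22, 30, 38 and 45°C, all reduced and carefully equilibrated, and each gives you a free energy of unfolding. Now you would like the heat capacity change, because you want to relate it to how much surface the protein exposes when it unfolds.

Set your coldest points aside, and make the others predict them. Take the data from 15°C up, convert to kelvin, and fit ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)]. Here Ts is where stability peaks, and ΔHs is the enthalpy of unfolding at that temperature.

Why not give the computer everything? The equation says stability falls on both sides of the peak. In this enzyme, though, the apparent values form a shelf below 15°C. By 5°C, expect a gap of around one kilocalorie per mole. To accommodate that shelf, the fit bends less, and less bend means a smaller ΔCp.

So when cold points miss the prediction consistently, by more than their scatter and the prediction's uncertainty allow, plot them but don't fit them. Then move your cutoff upward. ΔCp should have stopped climbing.

Curiously, the shelf depends on a single cysteine, yet reducing agent doesn't remove it. The cysteine-free protein would give you no warning. We don't know the mechanism, so don't call it extra stability, and find the cutoff afresh for any other protein.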